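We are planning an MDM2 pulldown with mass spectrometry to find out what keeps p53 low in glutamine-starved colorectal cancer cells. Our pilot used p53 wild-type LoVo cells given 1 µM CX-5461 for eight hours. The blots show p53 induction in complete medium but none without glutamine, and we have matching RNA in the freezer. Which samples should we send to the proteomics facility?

First find a dose that lowers pre-rRNA in the glutamine-free medium. The need for this follows from how the signal arises.

Polymerase I inhibition depletes pre-rRNA, leaving unassembled uL5 and uL18 to bind MDM2 and spare p53. Without glutamine, both proteins are still made, but 1 µM CX-5461 can fail to deplete pre-rRNA. Your pulldown could therefore show poor MDM2 binding simply because the stress never began.

Precondition cells for 16 hours with or without 4 mM glutamine, then give vehicle, 1, 3 or 10 µM for eight hours. Blot p53 and measure the pre-rRNA 5′ external transcribed spacer by RT-qPCR, dividing each value by its own medium's vehicle value.

If both respond, as they may near 10 µM, submit the lowest effective dose with matched vehicles. If neither responds, keep titrating. Only a pre-rRNA fall with flat p53 justifies searching for a downstream block.

Before submitting, check γH2AX and confirm that uL5/uL18 knockdown removes any p53 rise, because CX-5461 also targets topoisomerase II.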